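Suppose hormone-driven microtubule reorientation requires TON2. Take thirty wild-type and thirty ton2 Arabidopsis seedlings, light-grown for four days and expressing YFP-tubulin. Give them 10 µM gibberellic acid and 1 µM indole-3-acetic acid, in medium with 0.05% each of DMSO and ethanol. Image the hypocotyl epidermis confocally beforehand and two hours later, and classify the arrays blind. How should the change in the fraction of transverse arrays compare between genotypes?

Let's follow a wild-type epidermal cell. After four days in the light it is elongating slowly, and it and its neighbours carry a mixture of transverse, oblique, longitudinal and basket-like arrays. We mount it, image it and add hormones. Auxin and gibberellin enter and begin signalling within minutes to tens of minutes. Its microtubules turn over in minutes, so two hours allows many rounds of rebuilding, with the hormones still present when we look again.

The cell also meets the solvents, so could they turn its array transverse? We have roughly 7 mM DMSO and 9 mM ethanol. Both cross membranes readily and impose little lasting osmotic stress, and the DMSO is about a hundredfold below the levels used to promote tubulin assembly. To explain the response, these traces would have to realign a large share of the cells in one direction, which is unlikely. A matched vehicle group should show little change.

Our cell also experiences a coverslip and excitation light. Prolonged compression or strong blue light can rearrange its array, but two brief YFP acquisitions, with the seedling kept moist, uncompressed and under its usual lighting in between, are unlikely to override sustained hormone treatment.

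Now we follow a ton2 cell. It is shorter and wider, and its array probably starts out less ordered, so we score orientation against the hypocotyl axis and compare each genotype with its own baseline. It receives the same hormones but, on our supposition, cannot convert that signal into reorientation.

We therefore expect a substantial rise in the transverse fraction in wild type and little or no rise in ton2. Some mutant cells may be transverse at both times, but the before-to-after increase should be clearly larger in wild type.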